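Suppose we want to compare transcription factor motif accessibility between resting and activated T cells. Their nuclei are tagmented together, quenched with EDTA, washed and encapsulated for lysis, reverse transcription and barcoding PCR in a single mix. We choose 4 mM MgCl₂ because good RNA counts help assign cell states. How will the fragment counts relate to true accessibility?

Let native chromatin yield S fragments, with fraction p in peaks. Magnesium probably revives leftover Tn5 after lysis, while free adapters prime amplification, adding B largely off-peak fragments. The fraction in peaks becomes roughly pS/(S+B), flattening motif contrasts.

Lowering magnesium sacrifices RNA, so shrink B directly. Premix unamplifiable decoy duplex to capture Tn5 (1 µM in droplets) and 3′-blocked adapter-complementary oligonucleotide (0.5 µM), keeping 4 mM MgCl₂. Since this mechanism is inferred, confirm at equal depth that the fraction approaches a 2 mM control's, with RNA undiminished, before scoring motifs.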